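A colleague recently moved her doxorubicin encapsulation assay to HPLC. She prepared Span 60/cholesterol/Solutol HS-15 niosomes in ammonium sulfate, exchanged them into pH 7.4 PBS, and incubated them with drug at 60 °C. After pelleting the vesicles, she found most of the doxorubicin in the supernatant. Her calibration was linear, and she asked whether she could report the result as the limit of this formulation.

The result probably reflects her loading conditions, which would give low entrapment on any detector. Rigid liposomes need heat to admit doxorubicin. These niosomes admit it at room temperature, and heating appears to drain the gradient that holds it inside. At pH 7.4, most of the drug is also charged and crosses poorly.

She should exchange fresh vesicles into 0.1 M Tris, pH 9.0, just before loading, then mix nine volumes with one volume of 1 mg/mL doxorubicin in saline. The mixture should stand in the dark at room temperature. At 15, 30 and 60 minutes, she should reserve some whole suspension and pellet another portion at 4 °C. With the vesicles dissolved for the total assay, entrapment (%) is 100 × (1 − supernatant concentration/total concentration).

Tris should give roughly twice the entrapment of PBS. Some uptake needs no gradient, so she needs a control with Tris on both sides. Alkali can also precipitate or degrade doxorubicin, so she should spin a vesicle-free sample and check total recovery. The temperature evidence is limited, but heating one aliquot will test it.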